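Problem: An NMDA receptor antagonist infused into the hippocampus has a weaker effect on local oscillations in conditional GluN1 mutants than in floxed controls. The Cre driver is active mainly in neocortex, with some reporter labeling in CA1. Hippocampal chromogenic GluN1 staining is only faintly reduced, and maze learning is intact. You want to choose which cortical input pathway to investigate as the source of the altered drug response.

Choosing a pathway now could blame distant circuitry for a drug target that is missing locally. Where Cre is active, a faint staining reduction can accompany loss of NMDA currents in around half the neurons. The color reaction is nonlinear, intact cells probably obscure deleted ones, and those intact cells may be enough for learning. Evidence on the size of this effect is sparse, so check CA1 in your line first.

Prepare slices from several mutants and floxed controls at the age used for infusion. Record spontaneous currents near −77 mV in magnesium-free solution with 15 µM glycine and GABA receptor blockers. Apply 20 µM NBQX, followed by 50 µM D-AP5. Mark a neuron positive if slow events survive the first drug and vanish with the second. Mark it negative if it had clear, exclusively fast events that NBQX removed. Essentially all controls should be positive.

Calculate negatives divided by cells tested, with an interval that allows for clustering by animal. Averaging currents would hide the mosaic. If the fraction is substantial, local receptor loss remains a candidate explanation.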